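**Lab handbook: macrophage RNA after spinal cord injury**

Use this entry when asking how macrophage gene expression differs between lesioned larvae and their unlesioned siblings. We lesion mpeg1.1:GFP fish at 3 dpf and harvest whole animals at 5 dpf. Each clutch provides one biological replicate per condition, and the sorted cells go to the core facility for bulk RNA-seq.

A bulk library averages all collected cells, weighted by their RNA. At 5 dpf, our green cells include metaphocytes, dendritic-like cells, NK-like cells and neutrophils, each making its own *mpeg1.1* transcripts. A perfectly green, autofluorescence-free sort is thus still mixed, and a lesion that changes the mix can appear to change expression. Steps 1 and 5 matter most.

1. **Breed fish that also carry red *mfap4*.** This supplies separate evidence of identity. Add a third-color neutrophil label if available. Do not substitute *irg1/acod1*, or you may lose about half the injury responders.
2. **Work on ice with cold trypsin.** Put 1 µM actinomycin D in digestion and wash buffers, because handling induces transcription.
3. **Bring nontransgenic, single-color and fluorescence-minus-one controls.** They establish background, spillover and boundaries for each reporter.
4. **Sort green-and-red cells.** First remove dead cells, doublets, autofluorescent events and labeled neutrophils, which could otherwise enter that gate.
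5. **Validate by pilot qPCR.** Our second reporter is a plausible fix that needs testing. Compare double-positive, GFP-only and all GFP-positive cells. Double positives should be depleted of *cldnh/epcam/prox1a* (metaphocytes), *flt3/spock3/hepacam2* (dendritic-like), *eomesa/gata3* (NK-like), *mpx/lyz* (neutrophils) and *rbp4/sparc/col1a2* (unidentified). Scrutinize dendritic-like markers, as those cells may also be red.
6. **Count what remains and check what was lost.** Use in situ hybridization or single-cell sequencing, because pooled qPCR cannot count cells. Search the GFP-only fraction for macrophage subsets, then lock the gates so that replicates are comparable. Repeat this whenever the line, stage or digestion changes.
7. **Audit the sequenced libraries.** When several markers from one population climb together, suspect carryover before regulation.

If validation fails, switch to single-cell sequencing and add up macrophage counts for each replicate. Otherwise, label the bulk data "mpeg1.1-positive cells" in every file and figure.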